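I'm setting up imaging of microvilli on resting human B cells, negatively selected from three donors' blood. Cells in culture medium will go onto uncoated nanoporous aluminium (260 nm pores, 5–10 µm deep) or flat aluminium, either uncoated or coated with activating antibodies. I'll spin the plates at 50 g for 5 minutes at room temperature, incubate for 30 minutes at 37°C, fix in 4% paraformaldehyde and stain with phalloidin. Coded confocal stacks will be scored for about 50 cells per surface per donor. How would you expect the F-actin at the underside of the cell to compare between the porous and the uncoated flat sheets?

The 260 nm pore width is the telling detail. It admits a microvillus, roughly 100–200 nm across, while excluding the cell body. That raises the question of whether the spin could push membrane into the pores and imitate microvilli.

The forces are far too small. A resting B cell about 7 µm across is only slightly denser than medium, so at 50 g it presses down with roughly 5 pN. Spread over its contact area, that is around a pascal or less. Forcing membrane and cortex into a pore this narrow would take roughly hundreds of pascals or more. The spin just brings cells to the surface, and the following 30 minutes at 37°C allows many rounds of microvillar remodelling. The flat sheets get the same spin too.

On the porous sheets, I would expect numerous bright F-actin puncta beneath each cell, continuing in the z-stacks as thin projections into the pores. They will probably reach around a micrometre or two, well short of the pore bottoms. Their widths will be near the confocal resolution limit, so counts and approximate depths are the useful scores.

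On uncoated flat aluminium, cells should stay fairly round, with a small contact, a thin cortical actin signal and short, bent or flattened microvilli, with nothing extending below the surface plane. You can read the projections in the pores as actin protrusions that the cells extended themselves.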